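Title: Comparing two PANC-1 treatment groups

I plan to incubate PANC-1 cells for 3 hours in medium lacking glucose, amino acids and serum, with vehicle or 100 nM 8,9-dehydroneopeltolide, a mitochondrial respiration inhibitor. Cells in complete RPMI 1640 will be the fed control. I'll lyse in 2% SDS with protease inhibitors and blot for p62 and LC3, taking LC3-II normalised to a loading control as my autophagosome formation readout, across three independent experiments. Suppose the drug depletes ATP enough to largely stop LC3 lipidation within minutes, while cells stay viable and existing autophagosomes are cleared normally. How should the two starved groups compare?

Let's draw LC3-II as a pool, with lipidation flowing in and lysosomal degradation and delipidation flowing out. Now imagine we get the wrong answer despite even loading and a normal fed control. What could those controls have missed?

The obvious blind spot is the outflow, because a single blot shows only the size of the pool. ATP depletion could impair lysosomal acidification and trap LC3-II, hiding the block in formation. But we have stipulated normal clearance, and autophagosomes turn over in roughly tens of minutes. With the inflow closed within minutes, three hours gives us ample time to drain most of the pool.

Next, could the vehicle group drain too? Starved cells can consume LC3-II quickly, so that band might even be weaker than in fed cells. To erase our comparison, though, they would have to exhaust their LC3 or stop lipidating it themselves. Over only three hours, with respiration intact and substantial basal autophagy in PANC-1, that is unlikely. Working back to lysis, we also find little room for selective loss, since 2% SDS recovers both membrane-bound LC3-II and aggregated p62.

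So we should see clearly less LC3-II in the drug-treated starved cells than in the vehicle-treated starved cells, with relatively more left as LC3-I. We expect p62 to be preserved near the fed level with the drug and to fall with vehicle, although that difference may be modest at three hours. Under these assumptions, lower LC3-II correctly reports reduced formation. Parallel bafilomycin A1 lanes would let us demonstrate that without assuming normal clearance.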